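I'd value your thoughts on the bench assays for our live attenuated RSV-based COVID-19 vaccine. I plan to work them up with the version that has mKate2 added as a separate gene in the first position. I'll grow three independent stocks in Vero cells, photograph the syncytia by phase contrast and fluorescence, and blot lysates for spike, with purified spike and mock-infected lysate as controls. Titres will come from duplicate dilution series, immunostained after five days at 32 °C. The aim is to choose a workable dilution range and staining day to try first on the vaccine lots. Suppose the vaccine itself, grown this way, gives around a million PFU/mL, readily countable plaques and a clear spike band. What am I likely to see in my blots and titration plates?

My first question is how much the reporter costs the virus. An mKate2 gene adds roughly 0.75 kb to a genome of around 15 kb, or about 5%. In first position it also adds a junction at which some polymerases drop off, modestly lowering downstream transcription. RSV generally tolerates this well, particularly in interferon-deficient Vero cells. I might expect a titre penalty of up to roughly two- or threefold, whereas it would take tenfold or more to move the useful wells by a full dilution step. That seems unlikely, and a broad series would absorb it anyway.

I also wonder whether five days at 32 °C could leave the tagged plaques too small. The vaccine gives readily countable plaques under these conditions, and immunostaining detects even small foci, so a slight lag should not matter. For the numbers, a million PFU/mL with an assumed 0.1 mL inoculum gives about 100 plaques at a thousandfold dilution and 10 at ten-thousandfold.

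I therefore expect the tagged virus to be a good stand-in, with red fluorescence coinciding with syncytia and all three stocks at roughly several hundred thousand to a million PFU/mL. The blots should show clear spike near 180 kDa, possibly with cleavage products around 90 to 110 kDa depending on the construct and antibody, and none in mock lysate. Purified spike may migrate slightly differently if it is an ectodomain. The least diluted wells should be confluent, with countable plaques around 10⁻³ to 10⁻⁴. I would try 10⁻² through 10⁻⁶, stained on day five, first on the vaccine lots.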